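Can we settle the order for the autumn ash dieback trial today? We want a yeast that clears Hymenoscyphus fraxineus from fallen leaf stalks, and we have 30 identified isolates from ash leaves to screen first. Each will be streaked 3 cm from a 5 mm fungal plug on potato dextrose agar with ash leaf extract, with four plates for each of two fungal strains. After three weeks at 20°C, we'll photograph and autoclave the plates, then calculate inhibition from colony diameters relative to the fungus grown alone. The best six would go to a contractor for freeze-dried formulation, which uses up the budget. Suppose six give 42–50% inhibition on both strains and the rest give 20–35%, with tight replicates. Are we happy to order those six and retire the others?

Let's start with whether we'd believe the ranking. Four tight replicates and agreement between two strains make noise or a strain peculiarity unlikely. The leaf extract affects fungal growth, but it is in the controls too, and 20°C is reasonable for both organisms. We can probably trust that those six restrict growth best on this agar.

But the agar also feeds the yeasts. With abundant glucose, they can acidify it, drain nutrients or make inhibitors that they might never produce on a fallen stalk. The 3 cm gap also favours action at a distance, so a yeast that kills on contact could sit among our apparent losers.

Would that matter if the six still inhibit well? It would, because we want to clear a fungus that is already established inside the stalk, where it shelters under a blackened rind. A colony with half the usual diameter may be entirely alive, while one that grew further before being attacked may be dying. Our photographs can't reliably distinguish them, and autoclaving destroys our chance to find out. We could first transfer mycelium to fresh agar to look for regrowth, though that would still tell us only about killing on a rich medium. With just 30 isolates, we can ask the stalks directly for little beyond time and labour.

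So we shouldn't order or retire anything on those numbers. The six may prove good, but we can be confident that this screen doesn't show clearance, and the order spends everything. Alongside the plates, let's apply all 30 to infected stalks under cool, damp conditions, with untreated stalks for comparison, then surface sterilise and plate pieces to see whether the fungus grows out. We'll order up to six of those that most clearly reduce its survival.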